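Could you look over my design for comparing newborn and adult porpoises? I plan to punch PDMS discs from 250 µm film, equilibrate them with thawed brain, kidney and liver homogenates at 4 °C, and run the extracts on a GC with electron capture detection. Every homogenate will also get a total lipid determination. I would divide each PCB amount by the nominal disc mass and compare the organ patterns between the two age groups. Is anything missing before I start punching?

Add two microbalance weighings for every disc. Silicone absorbs lipid, and the PCBs in that lipid reach your extract and inflate the result. Your lipid determinations are a poor guide to the excess: PDMS gains about half as much weight in brain as in kidney, although brain is fattier.

Record each clean, dry mass, m. After exposure, wipe the disc, rinse it briefly in water, dry it and reweigh it. Divide the gain by m to get f. Expect values averaging around 1%, widely scattered.

Start with triplicate discs and blanks for each organ. Confirm that the gain exceeds weighing noise and matches the blank-subtracted lipid you can extract from the discs.

Each disc's own f may give the best correction, so try it first in C = A / [m(1 + Kf)]. Here C is the polymer concentration, A the blank-corrected PCB amount and K the congener's lipid/PDMS partition coefficient. If noise dominates individual gains, substitute the organ mean. Once the checks pass, compare newborns and adults using the corrected concentrations.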